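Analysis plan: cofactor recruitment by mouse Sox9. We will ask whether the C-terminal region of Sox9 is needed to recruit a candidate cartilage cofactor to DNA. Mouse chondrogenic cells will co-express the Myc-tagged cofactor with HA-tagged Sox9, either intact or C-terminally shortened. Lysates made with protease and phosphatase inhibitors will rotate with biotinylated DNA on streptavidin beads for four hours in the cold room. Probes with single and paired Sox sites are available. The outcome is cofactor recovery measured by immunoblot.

Recovery will be interpreted only after both baits are shown to last through binding. A truncation can be selectively degraded in cold lysate because ordinary cocktails leave the proteasome largely active. The resulting faint cofactor band would wrongly mark the deleted region as necessary, even with normal starting inputs.

**Protection.** All lysates, including controls, will receive fresh MG-132 at 20 µg/mL (about 42 µM), diluted 1:500 from a 10 mg/mL DMSO stock, in addition to the existing inhibitors. Dilution and binding buffers will contain the same concentration.

**Stability check.** We will first run reactions with MG-132 or DMSO alone. Whole reactions, beads included, will be blotted for HA and Myc at the beginning and end of binding. Survival equals final signal divided by starting signal and must be near one for both baits and the cofactor. Otherwise, we will shorten binding or revise the inhibitors before proceeding, since no normalization can compensate for a bait that is mostly gone.

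**Probe choice.** Site configuration can determine whether a bound factor recruits its partner. We will test intact Sox9 on single and paired sites, then use one probe that supports recruitment for both constructs. Starting conditions will be four hours at 4 °C in 100 mM KCl, with three washes at that salt concentration.

**Quantification.** Each construct may alter cofactor abundance, so every input will be measured.

Corrected recovery = (bound cofactor / input cofactor) − (the same ratio in the cofactor-only control).

Constructs will be compared at similar recovered HA signal. If cofactor inputs differ greatly, we will express it separately and add equal portions.

**Limits.** The precaution rests on sparse evidence from Oct4, and the minimum effective dose is unknown. Our stability check will decide whether Sox9 requires it. Protection would not establish proteasomal degradation, because MG-132 also inhibits calpains and some cathepsins.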